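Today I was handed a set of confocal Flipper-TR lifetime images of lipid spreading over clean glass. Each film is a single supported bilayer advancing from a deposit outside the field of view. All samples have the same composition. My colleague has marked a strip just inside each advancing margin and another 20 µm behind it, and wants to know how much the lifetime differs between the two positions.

I should take the margin mean minus the interior mean, using the strips as drawn.

I would hesitate if these were cells or adhered vesicles on glass. Their membrane curves up from the substrate at the outline, and the free part reads about 0.25 ns higher than the attached part. That probably explains why their outer 1–2 µm reads high even without protrusion. Here, though, each film is one bilayer lying on the glass right up to its margin. There is no upper membrane to enter the optical section, and trimming the margin would only discard the position I was asked to measure.

I'll pool the photons within each strip, leave out pixels of bare glass, and fit both decays with the same settings. Then I'll calculate one difference per film and summarize across independent preparations, with the uncertainty.

I'll give the answer in nanoseconds. Calling it a tension difference would need a calibration for this composition, since the relationship can reverse sign in model membranes far from demixing.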